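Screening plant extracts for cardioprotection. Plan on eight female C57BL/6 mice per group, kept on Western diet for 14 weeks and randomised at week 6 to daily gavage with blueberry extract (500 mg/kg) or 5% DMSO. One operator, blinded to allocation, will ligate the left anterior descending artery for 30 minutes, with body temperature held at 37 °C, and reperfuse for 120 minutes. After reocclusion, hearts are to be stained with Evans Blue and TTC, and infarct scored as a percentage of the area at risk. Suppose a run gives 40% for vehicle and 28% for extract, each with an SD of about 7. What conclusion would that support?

That result would support the conclusion that blueberry extract reduces acute infarct size in female mice on a Western diet, by 12 percentage points of the area at risk, or 30% in relative terms. With eight mice per group, the standard error of the difference is 3.5 points, giving t of about 3.4, p of about 0.004 and a 95% confidence interval of roughly 4.5 to 19.5 points.

Ligature placement does vary, and a higher tie deprives more muscle of blood. To explain this result, though, placement would have to differ systematically between groups, which is unlikely with randomised mice and one blinded operator. Evans Blue also defines each heart's own ischaemic territory, so scoring infarct against that area largely removes the effect of its size. The remaining surgical scatter is already included in the SD of 7. Fixed ischaemia time and controlled temperature cover two other major determinants of injury.

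The extract counts as a cardioprotective hit at two hours of reperfusion and merits follow-up.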